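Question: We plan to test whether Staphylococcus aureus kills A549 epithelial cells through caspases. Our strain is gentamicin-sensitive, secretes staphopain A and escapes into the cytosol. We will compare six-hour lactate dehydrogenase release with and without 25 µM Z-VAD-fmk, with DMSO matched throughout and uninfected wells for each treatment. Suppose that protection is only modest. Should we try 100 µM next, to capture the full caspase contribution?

Best answer: Most people would worry about solvent toxicity, but your matched DMSO and uninfected wells cover that.

I would look at the assumption that whatever disappears under a blocker belongs to its advertised target. If the blocker touches something else feeding the readout, you measure the two combined. Neurophysiologists meet this when they use gadolinium to isolate a sodium leak: it probably blocks an opposing current too, making the leak look small.

Your second process would push the error the other way. Staphopain A is a cysteine protease that promotes epithelial death, complete with blebbing and annexin V staining, so inhibiting it would make the caspase share look too large. A higher dose could give a more impressive result for the wrong reason.

Z-VAD-fmk inhibits this bacterial enzyme in purified form, although its effect on it within cells is unknown. So next, run a fluorogenic assay with purified staphopain A, spanning 25 to 100 µM drug, with vehicle, no-enzyme and E-64 controls. Then compare drug and vehicle in wild-type, protease-deficient and complemented infections, sampling until the mutant causes measurable lysis. Colony counts can't replace this, because early growth is normal without the protease. To learn whether caspases are required, knock them out in your cells.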